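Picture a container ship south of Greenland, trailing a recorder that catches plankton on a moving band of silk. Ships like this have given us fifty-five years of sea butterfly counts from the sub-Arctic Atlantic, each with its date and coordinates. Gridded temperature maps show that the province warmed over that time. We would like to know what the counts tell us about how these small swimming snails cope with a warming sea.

Before interpreting the snails, ask what water the ships crossed. Out here, expect it to show no warming, even after allowing for season and latitude. Sampling bias can rival or overwhelm the climate signal, possibly through shifting routes. Shelf records seem safer, but evidence is sparse, so check your own. Take one temperature grid and fit month, centered latitude and year to the entire province. Repeat for just the sampled cells and months, weighted like your counts. Compare the year coefficients and their intervals. If they conflict, your snail trend describes the places visited and cannot alone demonstrate a response to regional warming.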